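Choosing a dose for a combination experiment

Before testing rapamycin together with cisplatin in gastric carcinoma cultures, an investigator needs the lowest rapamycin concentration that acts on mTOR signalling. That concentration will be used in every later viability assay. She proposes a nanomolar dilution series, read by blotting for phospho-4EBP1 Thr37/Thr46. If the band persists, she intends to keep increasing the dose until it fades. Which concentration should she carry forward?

Titrate against several sites, adding 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and total proteins. The Thr37/Thr46 band pools two forms: in gastric carcinoma cells, high-dose rapamycin boosts the singly phosphorylated one and depletes the doubly phosphorylated one. Nanomolar doses might do likewise, leaving a persistent band that invites overdosing.

To quantify each form, mix heavy-labelled treated and light control lysates equally, digest, capture with that antibody and read separate heavy/light ratios by mass spectrometry. Carry forward the lowest concentration that clearly lowers phosphorylation at the additional sites.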